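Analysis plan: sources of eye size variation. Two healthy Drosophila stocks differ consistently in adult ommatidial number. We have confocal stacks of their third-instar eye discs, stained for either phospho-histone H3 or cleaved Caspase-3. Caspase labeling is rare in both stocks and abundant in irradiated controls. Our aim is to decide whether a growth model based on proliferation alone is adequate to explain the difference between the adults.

Before omitting cell loss from the model, we will measure it with a second marker. Cleaved Caspase-3 staining can miss normal progenitor apoptosis while labeling induced death well, so the irradiated controls cannot justify setting loss to zero.

Sibling discs from each stock will be stained separately for Caspase-3 and cleaved Dcp-1 (Cell Signaling, Asp216, 1:200), since both antibodies come from rabbit. Phalloidin will mark the furrow. On maximum projections, we will outline the eye field anterior to it and divide Dcp-1-positive pixels by all pixels in that outline, holding imaging settings and threshold constant. Any signal should nearly vanish when *optix*-GAL4 drives combined knockdown of *reaper*, *hid* and *grim*.

Dcp-1 may expose a band just ahead of the furrow, but support is limited and laboratories disagree for unknown reasons, so we must check our own stocks. Specific signal will keep cell loss in the model, although labeled area cannot supply a death rate. If both markers are nearly blank, negligible loss will remain a stated assumption, and we will test how much our conclusions depend on it.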